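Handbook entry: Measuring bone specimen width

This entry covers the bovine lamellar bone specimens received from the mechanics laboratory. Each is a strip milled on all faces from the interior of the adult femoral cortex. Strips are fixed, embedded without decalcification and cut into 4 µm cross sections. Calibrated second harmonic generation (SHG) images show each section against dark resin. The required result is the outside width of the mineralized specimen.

Measure directly between the outer SHG edges. That boundary becomes misleading at natural forming surfaces, where bright, unmineralized deep osteoid can extend the signal roughly 8 µm beyond the mineral in thin undecalcified sections. Such surfaces need a mineral map of the same section. Milling has removed the natural outer surfaces from these strips, so collagen and mineral end together at the cut.

1. Confirm the pixel size against a stage micrometer, because a scale error carries into every width.

2. Check that the edges are in focus and unsaturated, because blur and clipping shift their apparent position.

3. Draw intensity profiles perpendicular to opposite faces, because oblique lines overestimate distance. Avoid chips and opened vascular canals, which do not represent the milled face.

4. Place each edge halfway between the resin background and the adjacent bone intensity. This local rule accommodates brightness differences among lamellae.

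5. Average several evenly spaced widths and report their spread, so that any taper in the strip is recorded.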